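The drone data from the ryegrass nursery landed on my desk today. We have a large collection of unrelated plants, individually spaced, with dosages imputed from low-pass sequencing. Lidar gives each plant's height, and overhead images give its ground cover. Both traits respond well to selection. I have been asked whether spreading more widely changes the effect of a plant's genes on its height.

Nobody assigned ground cover. It has its own genetics, and height might modify those. In that case cover contains g×height for some genetic value g, and my interaction score will pick up g. Multiplying it by imaged cover gives roughly g²×height, so I would be predicting height from itself. Robust errors cannot repair that, and another nursery would reproduce it.

What I need in the product is a polygenic score for cover. I'll standardize the traits and run two scans on 80% of the plants: height ~ G + cover + G×cover, and cover ~ G, both adjusted for ancestry and field block. These give standardized scores S_add, S_int and S_cover in the remainder. If S_cover predicts cover, I'll test the product in:

height ~ S_add + cover + S_int + **S_int×S_cover** + covariates.

Then I'll redo everything with height as the exposure and correct for two tests.

I will lose power, and the approach is backed mostly by simulation, so I'll try null and one-way simulated traits on our dosages first. At best I can report an asymmetry, without claiming causation.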